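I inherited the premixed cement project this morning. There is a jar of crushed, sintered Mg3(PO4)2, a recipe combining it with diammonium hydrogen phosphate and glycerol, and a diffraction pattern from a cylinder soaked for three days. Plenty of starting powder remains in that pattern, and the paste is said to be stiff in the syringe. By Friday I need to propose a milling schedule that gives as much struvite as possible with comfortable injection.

My instinct is to grind harder, but where does the water come from? All of it has to travel in from the bath. Struvite needs six crystal waters and dittmarite only one. Fines probably tighten the pores and seal the surface early, even on little cylinders. I could lose nearly all the struvite and consume no more powder.

So I will sieve below 355 µm, dry-mill for about an hour, and confirm a median near 13 µm. To address stiffness, I will wet-mill a separate portion in ethanol to 3–4 µm, dry it, and substitute it for a quarter of the coarse powder. Better packing should free glycerol for flow.

Both versions get 20% salt by powder mass and 2.95 g/mL. I will compare plateau forces, then Rietveld compositions at three and seven days. Bound water distorts residual weight percentages, so conversion will be P/(P + 3R), with P the moles of struvite, dittmarite and newberyite, and R the moles of leftover powder.

The evidence is narrow, so my own measurements must decide how few fines I can get away with.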